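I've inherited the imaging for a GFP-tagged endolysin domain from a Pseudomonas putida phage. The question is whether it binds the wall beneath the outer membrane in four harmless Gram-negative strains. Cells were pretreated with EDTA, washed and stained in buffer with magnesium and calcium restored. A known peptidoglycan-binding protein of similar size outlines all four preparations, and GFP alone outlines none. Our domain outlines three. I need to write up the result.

Would the EDTA mislead me? It could if I were listing the native surfaces this domain recognizes, since it may remove outer ligands, and I would then need untreated cells of every strain. But my question concerns the wall underneath, and opening the outer membrane is the right way to reach it. The reference protein shows that access was achieved, and cations were available during binding.

I'll score these images normally, excluding debris by phase contrast. I'll report binding in three permeabilized strains and none detectable in the fourth under those conditions.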